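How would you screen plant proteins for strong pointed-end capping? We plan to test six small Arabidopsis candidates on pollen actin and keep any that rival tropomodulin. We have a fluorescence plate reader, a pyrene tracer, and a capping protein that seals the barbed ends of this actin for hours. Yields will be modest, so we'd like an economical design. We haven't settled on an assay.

Best answer: People usually fear that fast barbed ends will swamp the signal, but your capping protein takes care of that.

Think instead about using one pass-or-fail test for agents that could work in either of two ways. Anything that regulates an exchange can restrict gain, restrict loss, or do both at quite different doses. A screen finds the ability that it tests, and its rejects are seldom examined again.

If you economize by just diluting filaments and watching them shrink, you'll select for subunit retention and could discard your best growth blocker. One family of small cappers looks about sixtyfold weaker than tropomodulin in depolymerization yet matches or beats it in elongation, where roughly 100 to 250 times less protein suffices. The cause hasn't been identified. Whether plant proteins on pollen actin do this is an open question, which paired titrations would answer.

Screen by elongation first, which may also save protein. As starting conditions, incubate candidates with 0.8 µM F-actin seeds containing 8 nM capping protein, then add 2 µM monomer with 8% tracer. Confirm that your control grows measurably, and compare initial slopes from a few nanomolar up to micromolar, including a tropomodulin series. Strong inhibition at tens of nanomolar can't be sequestration of that much monomer, although hits that need micromolar doses require a monomer-binding check. Afterwards, titrate depolymerization as a separate property, and keep any potent growth blocker even if it protects poorly against loss.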